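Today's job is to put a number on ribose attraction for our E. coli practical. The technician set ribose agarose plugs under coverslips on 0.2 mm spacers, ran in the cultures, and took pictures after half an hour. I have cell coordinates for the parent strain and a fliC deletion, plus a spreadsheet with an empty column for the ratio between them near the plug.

That ratio could be huge without any attraction. The fliC cells may show an empty band and then a plateau, probably because filling leaves stagnant liquid that only swimmers cross quickly. I need a swimming baseline, also at half an hour: the parent with buffer plugs, and a motile trg receptor mutant with ribose. I will measure from the gel edge in 10 µm bands, normalize each profile to its plateau, and divide by those controls. The explanation is untested, so I will check that fliC cells leave an immediate gap without ribose.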